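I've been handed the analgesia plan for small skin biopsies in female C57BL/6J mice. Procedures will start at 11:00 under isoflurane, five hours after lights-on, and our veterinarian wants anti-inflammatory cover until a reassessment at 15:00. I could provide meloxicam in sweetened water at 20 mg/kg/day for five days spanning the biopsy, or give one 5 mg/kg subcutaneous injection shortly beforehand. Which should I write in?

The first option sounds more generous, but it separates the time when the drug is taken from the time when it's needed. If a substance disappears quickly, several days of supply build no useful reserve. What counts is how much went in recently.

These mice will have done most of their drinking by 06:00. Meloxicam's half-life is about 2.3 hours, so without further intake the fraction left at 15:00 is 0.5^(9 ÷ 2.3), or roughly 7%. Levels would be sliding throughout the period that I'm meant to cover, and could drop below the estimated therapeutic range. I can't be sure that the mice would hurt, since effects in tissue may persist, but I'd be claiming protection that I hadn't secured.

Drinking the full daily dose doesn't give continuous meloxicam cover. There's also a hazard that my arithmetic wouldn't have revealed: five days at 20 mg/kg/day can damage the stomach and intestine, and females in particular can become gravely ill.

I'll write in the single injection, which is reasonably tolerated. Given at 10:30, it should maintain estimated therapeutic levels until about 16:30. If reassessment shows that longer treatment is needed, I'll ask the veterinarian about moving to carprofen, because repeating meloxicam every 12–24 hours leaves gaps and repeating it frequently risks toxicity.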